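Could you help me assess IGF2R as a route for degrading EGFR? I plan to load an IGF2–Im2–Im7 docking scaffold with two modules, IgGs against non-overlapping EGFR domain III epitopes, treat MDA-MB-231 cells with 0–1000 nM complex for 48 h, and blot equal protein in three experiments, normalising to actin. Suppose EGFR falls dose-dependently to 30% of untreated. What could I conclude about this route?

The attribution depends on whether your complex could remove EGFR without using IGF2R. Each IgG has two binding arms, and because the epitopes do not overlap, each EGFR can be held by two different antibodies. That allows an extended lattice to form on the cell surface. Such clusters are internalised, recycle poorly and are sent to lysosomes, which is why pairs of non-competing domain III antibodies can downregulate EGFR by themselves. To explain your result, clustering would have to remove 70% of the receptor over 48 hours. That is plausible for this kind of pair, and tethering the antibodies together could strengthen the effect. It would also be dose-dependent, so the titration cannot separate the two mechanisms.

A second consideration is that IGF2, unless engineered for selectivity, also binds IGF1R and insulin receptor A at these concentrations. Their signalling or trafficking could alter EGFR levels. I would consider this much less likely than clustering to produce so large a fall, but it means that dependence on IGF2 would not quite establish dependence on IGF2R.

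You could therefore conclude that the complex lowers total EGFR by about 70%, but not that IGF2R is responsible. I would expect substantial loss to persist without IGF2R engagement, although its share needs measuring. Run the same titration with both IgGs on a scaffold lacking IGF2, or carrying an IGF2 variant that cannot bind IGF2R, and compare the full complex in parental and IGF2R-knockout cells. Include the IGF2-free complex in both lines, since the knockout can itself disturb lysosomal function. Only the extra depth or potency that requires both IGF2 and IGF2R can be credited to your route. Rescue by bafilomycin during a shorter treatment would support lysosomal degradation, but would be expected under either mechanism.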